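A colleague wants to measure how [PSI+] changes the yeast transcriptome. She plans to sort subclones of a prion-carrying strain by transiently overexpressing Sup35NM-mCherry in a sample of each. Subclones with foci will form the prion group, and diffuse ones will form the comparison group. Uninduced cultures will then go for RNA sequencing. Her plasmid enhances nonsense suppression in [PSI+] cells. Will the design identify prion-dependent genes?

The sorting must change before any libraries are made. Sup35NM-mCherry usually appears diffuse in [PSI+] cells, so her comparison group could consist largely of prion carriers. Real expression differences would shrink or vanish, and deeper sequencing would not repair the labels. Enhanced suppression does not validate the imaging, because the fusion retains that activity while failing to reveal foci.

She should sort with Sup35NM-GFP, treating known [PSI+] and [psi-][pin-] cells of the same background identically. A diffuse subclone is credible only when the positive shows clear foci. Any substitute reporter must show them about as often as GFP and stay diffuse in the negative. A [psi-][PIN+] control is needed too, since induction can generate new dots.

She should then verify both groups without induction. Given a suitable nonsense marker, carriers should show suppression that disappears after three passages on 4 mM guanidine hydrochloride.

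I would approve sequencing once the groups are assigned this way, with every mCherry-only negative retested.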